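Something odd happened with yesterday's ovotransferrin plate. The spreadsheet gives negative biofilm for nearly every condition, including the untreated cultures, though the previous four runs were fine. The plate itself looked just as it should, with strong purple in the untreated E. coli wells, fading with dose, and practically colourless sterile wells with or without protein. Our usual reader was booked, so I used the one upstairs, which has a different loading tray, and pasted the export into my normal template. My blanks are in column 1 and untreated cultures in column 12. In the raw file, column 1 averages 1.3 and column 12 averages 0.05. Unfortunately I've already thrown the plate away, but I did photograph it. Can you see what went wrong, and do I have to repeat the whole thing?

The plate was almost certainly read rotated by 180 degrees, which is easy to do with an unfamiliar tray, and you shouldn't need to repeat it. Your colourless blanks cannot have read 1.3, nor your purple wells 0.05. The template therefore subtracted the strongest biofilm signal from everything, making nearly all the results negative.

Keep the original export untouched and reverse both the rows and columns in a copy, so that the reported H12 becomes A1, H11 becomes A2, and A1 becomes H12. If the readings occupy B2:M9 in Excel, enter =INDEX($B$2:$M$9,9-ROWS($1:1),13-COLUMNS($A:A)) in an empty area and fill it across twelve columns and down eight rows. Paste those values into your template. The blanks should now average 0.05 and the untreated cultures about 1.25 after subtraction.

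The less likely possibility is that the export lists the columns in reverse while leaving the rows alone, in which case only the columns need flipping. This matters if different rows held different treatments. Check the well labels in the raw file, then find something distinctive in your photograph, such as an unusually dark or empty well, and confirm that it lands in the right place. Looking at the A1 mark on the upstairs tray, or reading a spare plate with dye only in A1, loaded as you did yesterday, will settle it. A signal at H12 means rotation, while one in the A12 position means reversed columns.

Check too that the wavelength matched your usual setting, and compare this run with the previous four as a percentage of the untreated control, since absolute absorbances can differ between readers. Save the photograph and a note of the correction with the raw data. I'd only repeat the experiment if neither mapping matches the photograph.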